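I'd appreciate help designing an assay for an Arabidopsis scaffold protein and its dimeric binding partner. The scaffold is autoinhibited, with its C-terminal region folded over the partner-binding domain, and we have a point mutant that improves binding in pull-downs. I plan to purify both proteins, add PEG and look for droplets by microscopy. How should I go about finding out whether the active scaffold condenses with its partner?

Start by asking whether your mutation releases every inhibitory contact, since better binding doesn't establish that. The known example is human vinculin: in crowded, low-salt solution it makes droplets with talin-2 when both head–tail contacts are disrupted, but not when just one is. Your scaffold may behave differently, so check directly.

Inspect a structure or predicted model and list the contacts holding the C-terminal region down. If your mutation leaves any untouched, make a combined mutant targeting them all, and confirm that it is folded and binds the partner. Keep it full length, as a binding fragment can fail, just as vinculin's D1 does.

Compare the existing and combined mutants at identical salt and PEG, using two or three protein concentrations. Include wild type, each protein alone and a combined mutant unable to bind the partner. Droplets in those controls would suggest condensation unrelated to the activation you intended.

If your existing mutant makes droplets and the controls stay clear, keep it. If only the combined mutant does, use that for the project.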